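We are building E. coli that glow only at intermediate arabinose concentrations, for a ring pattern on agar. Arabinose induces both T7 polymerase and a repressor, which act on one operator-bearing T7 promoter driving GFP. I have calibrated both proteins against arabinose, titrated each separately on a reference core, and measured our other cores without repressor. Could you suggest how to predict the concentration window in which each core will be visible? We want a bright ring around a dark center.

Calculate the center first. High arabinose supplies the most polymerase, and repressed T7 promoters leak in proportion to it. A conventional model can predict darkness where fluorescence actually climbs again.

1. Use G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx, with x = T/K_A, for polymerase T and repressor R. Keep δx outside the fraction so that it never saturates.
2. Rule out promoter activity without polymerase. Fit background β, maximum α, m and K_A from your polymerase series, then find each other core's K_A from subsaturating output.
3. Fit K_R and n from your repressor series. Take δ = (floor − β)/x from a plateau along which repressor still rises.
4. Check that floor minus β scales with x for a contrasting core and another polymerase level.
5. Insert T and R at each arabinose concentration, and find every crossing of your visibility threshold.

Reject cores for which β + δx exceeds that threshold at the center. More repressor will not darken them, so choose a weaker core or reduce polymerase expression.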